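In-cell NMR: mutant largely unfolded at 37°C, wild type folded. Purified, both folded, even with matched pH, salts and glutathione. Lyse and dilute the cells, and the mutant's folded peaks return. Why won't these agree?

Most likely both results are right, and the cytoplasm is reversibly unfolding a marginally stable mutant. Weak contacts with surrounding macromolecules can favour the unfolded state enough to outweigh stabilisation by crowding. Your buffer lacks these contacts, and dilution removes them. The other good candidate is chaperone binding, especially by Hsp70.

First confirm that all spectra were recorded at 37°C, and compare purified melting curves to see how little margin the mutant has.

Then titrate concentrated lysate into labelled mutant, aiming for 100 to 200 mg/ml, with wild type alongside. Compare with equal concentrations of Ficoll and BSA or lysozyme. Unfolding in protein crowders but not Ficoll supports nonspecific contacts, while a lysate effect sensitive to ATP or Hsp70 depletion suggests chaperones. If neither reproduces it, try cooling intact cells and look for refolding. If only the mutant loses signal in Ficoll, check for oligomers, since crowding can promote self-association that dilute buffer hides.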